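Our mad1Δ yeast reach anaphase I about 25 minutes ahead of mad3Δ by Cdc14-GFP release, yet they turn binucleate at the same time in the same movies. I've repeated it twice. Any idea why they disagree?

Most likely Cdc14 is calling anaphase too early in mad1Δ. In mad1Δ and mad2Δ meiosis, it often leaves the nucleolus before the kinetochores have even split into their two metaphase I clusters, whereas mad3Δ keeps the normal order. The mechanism is unclear, but your strains could well be entering anaphase together, as the nuclei suggest.

Start with your existing movies. Measure the time from release to two nuclei in each cell, blind to genotype. Early release predicts a longer gap in mad1Δ, though stretched or lagging chromatin could mean a real segregation delay too, since Mad1 and Mad2 have roles beyond the checkpoint. If the gap is the same, your averages probably use different cells or starting times, for example by counting cells that release but never divide in only one of them.

Release could also be scored early in mad1Δ because its nucleolar signal is dimmer or fluctuates. Compare starting intensities, normalise each trace to its own baseline and require a sustained drop. Check too that 25 minutes spans several frames.

If the gap survives, film Rec8-GFP in place of Cdc14-GFP, with Mtw1-tdTomato, in both mutants and wild type every three to five minutes. Call anaphase at the first abrupt, sustained loss of bulk Rec8. Time kinetochore reclustering (prophase exit) to splitting separately from splitting to Rec8 loss, because mad1Δ can be slow to reach metaphase even though metaphase itself is short. Matching Rec8 timing in the two mutants points to Cdc14 regulation itself, while earlier loss in mad1Δ supports early anaphase with slow nuclear division. Meanwhile, report release and nuclear division separately.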